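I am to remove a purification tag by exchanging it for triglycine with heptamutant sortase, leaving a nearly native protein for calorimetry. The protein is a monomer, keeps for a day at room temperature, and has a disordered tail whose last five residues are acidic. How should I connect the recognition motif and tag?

Wherever I put the motif, it inherits neighbours from my protein. Enzymes can be sensitive to what flanks their sites, so being within reach doesn't guarantee a quick reaction. Here the flank would be an acidic cluster, which can slow sortase, possibly by impeding the docking of the motif's leucine. With a direct fusion, I could lose much of my preparation as protein that still carries its tag.

So even this floppy tail needs a spacer. Ten residues of glycine and serine should finish within 30 minutes, but I have time and want few additions. I'll insert one glycine before the motif and keep the customary one after it. I'll pilot 50 µM protein, 10 µM enzyme and 10 mM triglycine at room temperature, checking intact mass every half hour and looking for over 90% conversion by four hours.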